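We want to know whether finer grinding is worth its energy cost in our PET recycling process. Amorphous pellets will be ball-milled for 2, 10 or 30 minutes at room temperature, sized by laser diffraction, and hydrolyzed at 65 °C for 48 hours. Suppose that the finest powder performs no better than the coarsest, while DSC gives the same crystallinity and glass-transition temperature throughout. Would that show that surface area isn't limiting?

The treatment you use to vary size also varies how much mechanical work the material receives. Whenever one treatment changes two properties, a gain from one can be cancelled by a loss from the other, and a flat response looks like no effect.

Longer milling gives you more surface, but it may also give you worse substrate. Grinding can convert PET's mobile amorphous fraction into a rigid amorphous fraction that enzymes digest less readily, probably through frictional heat. Crystallinity need not rise, and the temperature of the glass transition doesn't tell you how much material takes part in it. You could dismiss fine grinding when properly cooled grinding would have helped.

Measure the height of that transition's heat-capacity step for every milling time and for unground pellets. Use triplicate 5–10 mg samples at 10 °C/min on a calibrated instrument, and take the first heating, since melting erases the milling history. The step divided by 0.405 J/(g·K) is the mobile fraction, and the balance after crystallinity is rigid.

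Read the series as a test of size only if all three fractions stay at the pellet values. Otherwise, repeat it with pellets frozen in liquid nitrogen and kept cold. Calorimetry can miss damage confined to the surface, so also compare the digestion of cold-milled and uncooled powders from one sieve fraction.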